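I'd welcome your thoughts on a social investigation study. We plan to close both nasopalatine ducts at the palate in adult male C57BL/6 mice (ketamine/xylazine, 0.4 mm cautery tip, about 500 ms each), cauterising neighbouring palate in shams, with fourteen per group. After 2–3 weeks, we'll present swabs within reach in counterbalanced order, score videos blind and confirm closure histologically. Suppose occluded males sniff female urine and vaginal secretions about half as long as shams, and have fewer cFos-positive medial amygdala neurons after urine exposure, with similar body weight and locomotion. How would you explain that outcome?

The nasopalatine ducts connect the mouth, just behind the incisors, to the nasal floor near the vomeronasal organ. In mice, that organ opens into the nasal cavity and uses a vascular pump to draw in fluid carrying cues picked up by contact. Its signals pass through the accessory olfactory bulb to the medial amygdala and help sustain a male's interest in female secretions. Sealing the ducts could disturb this fluid sampling while leaving the sensory neurons intact.

Could the cautery simply have dulled ordinary smell? That would require damage to the main olfactory epithelium or obstruction of the air reaching it. Half a second with a 0.4 mm tip makes a small palatal lesion, whereas that epithelium lies millimetres away, high and far back in the nose, and receives air through the nostrils. Local swelling should have settled by 2–3 weeks, and normal weight and activity argue against appreciable obstruction in an obligate nose breather. General smell loss is therefore unlikely, and the shams account for anaesthesia and palatal injury.

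The best explanation is that open ducts are needed for efficient delivery of female cues to the vomeronasal organ. With them closed, weaker input recruits fewer medial amygdala neurons and holds the male's attention for less time. A halving of investigation fits well, because the males can still detect and approach the swabs by their volatile odours, and some vomeronasal access probably remains.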